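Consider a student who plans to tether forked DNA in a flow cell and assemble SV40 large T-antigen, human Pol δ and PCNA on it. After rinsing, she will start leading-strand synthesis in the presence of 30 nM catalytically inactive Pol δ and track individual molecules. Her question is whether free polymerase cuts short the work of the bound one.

Compare three washed preparations over time, supplying inactive enzyme, equally concentrated active enzyme, or no competitor. Score pause-free runs and total length separately. Without the competitor-free baseline, a natural stop can be mistaken for eviction.

Although isolated Pol δ–PCNA leaves DNA within seconds, it persists for minutes at these forks, counting pauses, and inactive enzyme enters only afterward. Either competitor makes pause-free runs measure longer, possibly by stabilizing the helicase. Reserve the term displacement for synthesis that ends earlier than it would have ended unchallenged.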